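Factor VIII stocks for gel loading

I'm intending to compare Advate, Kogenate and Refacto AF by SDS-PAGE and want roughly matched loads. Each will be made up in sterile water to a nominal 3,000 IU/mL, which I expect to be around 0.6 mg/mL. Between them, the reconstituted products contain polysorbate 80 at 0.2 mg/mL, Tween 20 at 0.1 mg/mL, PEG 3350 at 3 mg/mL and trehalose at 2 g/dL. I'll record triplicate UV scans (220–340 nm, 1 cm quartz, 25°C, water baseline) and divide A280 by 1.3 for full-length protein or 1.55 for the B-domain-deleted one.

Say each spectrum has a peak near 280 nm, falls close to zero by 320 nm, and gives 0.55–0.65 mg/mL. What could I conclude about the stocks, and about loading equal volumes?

Let's start with the size of the signal. Those concentrations correspond to an A280 of about 0.7–1.0, so we would need roughly 0.15–0.2 of extra absorbance to spoil an approximate match. A water baseline leaves the excipients in the reading, but trehalose and PEG have no real chromophore at 280 nm, and neither polysorbate has an aromatic ring. Their impurities and oxidation products absorb mainly at shorter wavelengths, and at these levels should add roughly a few hundredths. Micelles or aggregates could scatter, but we would then see a tail beyond 320 nm, which is missing. Losses to the quartz or tubes should be trivial with this much protein and surfactant.

What do the same additives do in the gel? The polysorbates form mixed micelles with SDS, but sample buffer supplies about 10–20 mg/mL SDS, a vast excess. PEG also associates with SDS and can distort lanes, but a 2 µg protein load brings only about 10 µg of it, and any effect should lie well below the main factor VIII chains. Trehalose just adds density.

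Then we have the difference between activity and mass. Refacto AF has more units per milligram, so we might have expected nearer 0.3 mg/mL, which makes its reconstitution volume worth a glance. Still, the listed excipients could not supply half its absorbance, and for loading we should trust the measured protein over the nominal units.

So we can conclude that the stocks each contain about 0.6 mg/mL protein, and that equal volumes will give roughly matched masses, around 2 µg in 3–3.5 µL. The B-domain-deleted product will supply roughly one and a half times as many molecules and a simpler band pattern, so its individual bands can look stronger even when the loads are properly matched.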